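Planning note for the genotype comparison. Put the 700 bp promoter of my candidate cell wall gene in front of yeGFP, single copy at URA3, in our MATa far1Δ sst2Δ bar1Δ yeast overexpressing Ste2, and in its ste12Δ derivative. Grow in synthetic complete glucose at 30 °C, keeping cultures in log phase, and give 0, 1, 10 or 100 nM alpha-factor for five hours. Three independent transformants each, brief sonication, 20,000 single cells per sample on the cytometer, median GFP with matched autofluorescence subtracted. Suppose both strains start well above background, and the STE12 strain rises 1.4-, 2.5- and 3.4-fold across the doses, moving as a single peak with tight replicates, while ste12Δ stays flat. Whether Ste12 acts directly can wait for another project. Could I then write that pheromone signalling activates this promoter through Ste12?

The claim is about transcription, but I would be measuring GFP per cell. Ligand loss is unlikely without Bar1, independent single-copy transformants make an integration oddity unlikely, and the single peak argues against a responding minority. Sonication and singlet gating deal with most clumps, and matched subtraction covers autofluorescence.

Once made, though, yeGFP is stable, and a cell sheds it mainly by dividing. This promoter is already well above background, so cells that divide later or grow larger will brighten without any activation. Does far1Δ rule that out? It removes the main route to G1 arrest, but leaves much of the mating response intact, and five hours of signalling in a hypersensitive sst2Δ bar1Δ strain could still alter size, shape and cycle time. Keeping cultures at log-phase density doesn't exclude this.

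Could the effect be big enough? Assuming a typical 90 minute doubling, dilution runs at about 0.46 per hour. If division stopped while synthesis per cell stayed constant, five hours would add 2.3 times the starting GFP, giving 3.3-fold. I wouldn't expect that extreme in far1Δ, but partial slowing with enlargement could supply a substantial share of 3.4-fold.

The ste12Δ strain doesn't separate these readings, because it loses the broader mating response too. Passive accumulation could therefore also be dose dependent, unimodal, reproducible and absent from the mutant.

Activation may well be real, but I'm confident these data alone support only "pheromone increases reporter fluorescence per cell in a Ste12-dependent manner." I'll add a pheromone-insensitive promoter driving the same yeGFP at URA3, in both genotypes at every dose, and write the stronger sentence only if the candidate's fold rise clearly exceeds that control's in the STE12 strain.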